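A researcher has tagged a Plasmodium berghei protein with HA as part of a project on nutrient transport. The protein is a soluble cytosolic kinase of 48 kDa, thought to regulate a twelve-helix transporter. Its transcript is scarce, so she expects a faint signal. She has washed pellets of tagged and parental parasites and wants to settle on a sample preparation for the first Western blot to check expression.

The preparation follows from how a band forms.

First, a protein must enter the gel as separate, SDS-coated chains. Heating usually helps by unfolding it, and also thins the lysate and inactivates many proteases.

Second, very hydrophobic proteins with many membrane helices can aggregate when warmed in SDS. Material that never enters the gel gives no band at the expected position. This probably explains why even 37°C can hide such a protein while other transporters remain visible, although evidence for that loss is limited.

Third, controls cannot reveal a loss peculiar to the target. A hydrophobic multipass target therefore calls for splitting the lysate between room temperature and 37°C on the first blot.

Here, however, the tag is on a soluble kinase. The membrane helices belong to the transporter it may regulate, which is not being detected. The second step does not apply, and low abundance does not change that.

She should heat both samples in reducing Laemmli buffer at 95°C for five minutes as usual, load equal amounts, and look near 48 kDa for a band absent from the parental lane.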